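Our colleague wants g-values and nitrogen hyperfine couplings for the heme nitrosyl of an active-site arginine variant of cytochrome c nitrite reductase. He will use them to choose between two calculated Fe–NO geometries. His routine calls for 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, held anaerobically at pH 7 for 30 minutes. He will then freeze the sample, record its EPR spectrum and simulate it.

He should add 30 equivalents of the NO donor DEANO (1.8 mM) at the 30-minute mark and incubate for another 60 minutes before freezing. This is known to give two to three times the nitrosyl signal, and approximately complete occupancy, in at least one active-site variant with so little reductant. His protein and conditions are similar enough to make it the default.

His present routine should produce a usable spectrum, but it stops early for a five-coordinate nitrosyl whose formation half-time is about half an hour even with excess weak reductant. Choosing between geometries depends on small splittings and shoulders, which are easily lost in noise when half or more of the signal is missing.

His simulation should allow for a minor six-coordinate component with a freely fitted weight, as the treatment may reduce its share. He can estimate occupancy by doubly integrating a nonsaturated 100 K spectrum against 100 and 200 µM Cu-EDTA. The plan should go ahead with the donor and a total incubation of 90 minutes.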